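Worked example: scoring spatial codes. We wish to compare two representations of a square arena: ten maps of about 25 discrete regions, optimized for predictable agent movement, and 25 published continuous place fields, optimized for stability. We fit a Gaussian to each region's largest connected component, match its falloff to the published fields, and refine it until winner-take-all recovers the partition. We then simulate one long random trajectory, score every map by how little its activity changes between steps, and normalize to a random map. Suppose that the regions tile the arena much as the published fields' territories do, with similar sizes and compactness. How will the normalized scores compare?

Let's start with what the score sees. At each step, a unit's activity changes by roughly the slope of its field times the distance moved in that direction. Over a long trajectory that covers the arena, the total therefore depends mainly on how many fields we have, how wide they are and how steeply they fall off. The objective that originally produced them matters only through those properties.

Now we should ask whether the conversion tilts the comparison, since only the region maps pass through it. Smoothing certainly changes their scores, because it replaces jumps at boundaries with gradual slopes. If we chose the width freely, we could make these maps look almost as stable as we liked. Here, though, the falloff is matched to the published fields, and the refinement has to recover a partition resembling their territories. To create or conceal a substantial gap, the fit would have to leave our fields systematically broader or narrower, which is what the matching guards against. Differences in tails or at the walls should have smaller effects.

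We might also worry about keeping only each region's largest connected component. That would flatter a badly fragmented map by discarding its scattered pieces. But our regions are about as compact as the published territories, so there should be little to discard. Dividing both scores by the same random baseline then rescales them without changing their order.

So we expect similar normalized scores, with both representations clearly more stable than a spatially scrambled map and the ten region maps clustering near the published value. The published fields may keep a slight edge, having been optimized for stability directly. We can conclude that optimizing for predictable movement gives a layout that is about equally stable once it is given a comparable falloff.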